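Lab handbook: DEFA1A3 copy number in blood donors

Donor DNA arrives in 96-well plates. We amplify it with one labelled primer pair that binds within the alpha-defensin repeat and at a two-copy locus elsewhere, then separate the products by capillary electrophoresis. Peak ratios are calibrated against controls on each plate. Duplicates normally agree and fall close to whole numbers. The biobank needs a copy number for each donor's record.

1. Enter each result as "Copies detected by single-locus paralog ratio test". A variant under a primer can hide a whole copy, giving a clean integer that is one too low on every run.

2. Measure other sites in the repeat, preferably within functional genes. Use multiplex ligation-dependent probe amplification (MLPA), or about three ratio tests with non-overlapping primer sites and different references. This matters most, because one variant cannot affect them all.

3. Include the best-clustered samples, since quality filters cannot see a silent copy.

4. Subtract each assay's calls from the others, keeping the sign. A subset that is always one lower in one assay suggests dropout, which averaging would obscure.

5. Amplify those samples with outside primers, then clone and sequence. Expect the variant in about one of N target clones for N copies. Check that variant clones fail in the assay while normal clones amplify.

6. Release a confirmed number when independent markers agree. Until then, write "5 detected, 6 not excluded". Never raise a call without evidence, because most are probably right.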